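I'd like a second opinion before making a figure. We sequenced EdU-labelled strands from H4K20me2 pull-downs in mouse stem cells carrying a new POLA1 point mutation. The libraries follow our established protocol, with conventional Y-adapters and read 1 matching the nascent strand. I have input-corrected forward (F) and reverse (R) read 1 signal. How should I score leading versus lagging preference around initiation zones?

The sign of a partition score depends on which strand read 1 represents. It needs reversing when read 1 is the nascent strand's complement, as reported for IDT xGen UDI-UMI adapters. Your read 1 matches the nascent strand, so use the usual (F − R)/(F + R).

Calculate it for each window and average around the initiation zones. Negative values on the left with positive values on the right mean that parental histones favour the leading strand. The opposite pattern means that they favour the lagging strand.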